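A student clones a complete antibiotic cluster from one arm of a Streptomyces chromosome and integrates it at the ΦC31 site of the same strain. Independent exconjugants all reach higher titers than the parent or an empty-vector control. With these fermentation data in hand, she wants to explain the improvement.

Question 1: The original cluster lies in an arm, but the added one lies in the core. Why does that matter?

Answer: Copy number and chromosomal context changed together. Relocation alone can sometimes deliver the whole gain, and an empty vector cannot reveal this because it moves no cluster.

Question 2: What should she build before crediting dosage?

Answer: She needs a relocated single-copy strain. She should delete the native counterpart of everything on the construct, confirm loss of production, and integrate that construct at the ΦC31 site. After verifying copy number and position, she should ferment several independent clones of every type together with the parent.

Question 3: How should she interpret the empty-vector titer E, relocated titer R and two-copy titer D?

Answer: Relocation contributes R − E, and also having the native copy contributes D − R. R near E supports dosage. R near D means relocation suffices, although precursors may cap both. An intermediate R suggests both contribute. Evidence is limited and differs among laboratories, so she must measure R in her own background.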